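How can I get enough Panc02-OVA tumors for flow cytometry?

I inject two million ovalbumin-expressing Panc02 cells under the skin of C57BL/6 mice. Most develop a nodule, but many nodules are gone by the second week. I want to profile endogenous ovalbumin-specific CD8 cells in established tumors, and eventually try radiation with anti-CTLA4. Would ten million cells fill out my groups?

Extra cells still meet the early CD8 response that is probably clearing your nodules. Remove that response briefly with one dose of antibody, which can give you tumors in every mouse.

You will still have cells to study. By about three weeks, CD8 cells return, infiltrate heavily and display exhaustion markers, probably because the tumor keeps supplying antigen after the antibody fades.

1. Obtain a validated depleting anti-CD8, such as clone 2.43. Support for this schedule is limited to one model, so first compare take, growth and infiltration against an isotype control.
2. On day 0, inject 2.5–5 million cells subcutaneously and 200 µg of antibody intraperitoneally. Dose all groups alike except the undepleted controls, and never redose.
3. Bleed within a few days to verify depletion, then weekly. Use a staining clone that the depleting antibody does not block.
4. Harvest or start therapy around day 21. If CD8 cells are still missing, wait as humane endpoints allow.
5. Stain for PD-1, CD39, LAG-3 and TIGIT, together with CD44, CD62L, Ki67 and your ovalbumin multimer. Most CD8 cells should be CD44-positive and CD62L-negative. Include CD4 and Foxp3 to capture regulatory cells.
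6. Record take, CD8 cells per gram and interferon gamma after peptide stimulation, since markers alone cannot establish lost function.
7. When you add therapy, give it to undepleted mice as well. Compare responses, and stain tumor-specific CD8 cells from both groups for the residency marker CD103.

That last step matters for your plans. Even a short block of the implantation response can prevent later cures by radiation plus anti-CTLA4, and normal blood counts do not rule this out. Starting the combination three weeks after anti-CD8 is untested, so your controls must settle it.

Avoid depletion if your question shifts to initial priming, spontaneous rejection or the weeks before recovery.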